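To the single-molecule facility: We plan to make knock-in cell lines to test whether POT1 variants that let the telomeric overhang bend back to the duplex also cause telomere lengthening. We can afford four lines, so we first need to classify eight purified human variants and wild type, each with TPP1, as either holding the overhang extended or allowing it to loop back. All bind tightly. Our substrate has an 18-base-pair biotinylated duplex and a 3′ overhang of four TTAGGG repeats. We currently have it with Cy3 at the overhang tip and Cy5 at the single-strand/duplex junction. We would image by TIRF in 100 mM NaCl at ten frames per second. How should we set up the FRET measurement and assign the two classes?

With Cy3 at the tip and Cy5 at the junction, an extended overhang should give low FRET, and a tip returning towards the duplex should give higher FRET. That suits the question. It does so only in one direction, though. A rise shows that the tip came close, but does a low signal show that it stayed away from the whole duplex? This dye pair loses most of its transfer between four and seven nanometres. The duplex is six nanometres long and two wide, and bound protein adds further spacing. A tip folded back against its side could therefore give little signal at the junction, and you might spend a cell line on a looper labelled as extended.

The geometry establishes that risk without revealing the best label site. That takes a short comparison of placements, spaced so that they face different sides of the helix.

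I would order two more duplex strands, placing Cy5 about four and eight base pairs from the junction, and compare them with your current construct using wild type and a few variants. Screen all nine complexes at the position giving the widest reproducible excursions in single traces, and count those that repeatedly reach high FRET as looping. Before calling any variant extended, confirm that it stays quiet at the other two positions. Also measure bare DNA on each construct, so that quadruplex refolding is recognisable. I am confident that the comparison is needed, though the variants may differ only by degree.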